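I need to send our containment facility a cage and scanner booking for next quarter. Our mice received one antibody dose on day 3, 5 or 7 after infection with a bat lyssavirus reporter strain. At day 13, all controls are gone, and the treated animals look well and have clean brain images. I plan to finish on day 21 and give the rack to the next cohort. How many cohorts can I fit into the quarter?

Clean images like yours can arise while antibody shields the brain and virus keeps multiplying at the inoculation site. Rebound can follow two to three weeks after treatment, and immunologically normal mice can die ten weeks after infection. Finishing on day 21 could score those animals as survivors.

Book this cohort alone, for roughly four months, with regular inoculation-site, spine and brain scans and terminal quantitative RT-PCR. Retain all three arms, although earlier dosing usually protects best. Labs get mixed results, so verify relapse and timing effects yourself before shortening future bookings.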